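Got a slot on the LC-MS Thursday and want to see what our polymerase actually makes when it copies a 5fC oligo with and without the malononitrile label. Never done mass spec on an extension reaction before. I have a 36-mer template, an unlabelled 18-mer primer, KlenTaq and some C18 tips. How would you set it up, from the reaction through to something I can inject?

I'd run matched extensions, desalt them thoroughly and measure the intact products by negative-ion electrospray. Ask the facility now whether they can run an oligonucleotide method and how much they need.

1. Prepare labelled 5fC, mock-treated 5fC and a no-enzyme control. Remove excess malononitrile first, and save some template to confirm labelling, which adds 48 Da.

2. Anneal 100 pmol primer with 120 pmol template per reaction by heating to 90 °C for two minutes and cooling slowly.

3. Extend in 50 µL with 200 µM each dNTP and your usual amount of KlenTaq, starting with 30 minutes at 60 °C, or cooler if your primer requires it. Use detergent-free buffer containing about 3 mM magnesium, since Triton and Tween suppress ionisation.

4. Stop with 10 mM EDTA and check 5 µL on a denaturing gel with SYBR Gold. Extract the rest with phenol/chloroform, then chloroform.

5. Add triethylammonium acetate (TEAA) to 100 mM. Wet a tip with 50% acetonitrile, equilibrate in 100 mM TEAA and bind by repeated pipetting. Wash with TEAA, then water, and elute in 10 µL of 50% acetonitrile. Small tips have limited capacity, so pool two or three.

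6. Evaporate the acetonitrile, redissolve in 20 µL LC-MS water in a polypropylene vial and inject about 20 pmol. A typical method uses an oligonucleotide C18 column at 60 °C with triethylamine/HFIP and a methanol gradient.

Expect mainly G opposite untreated 5fC. The adduct templates A, making that product 16 Da lighter, but also G, especially near pH 7, so G needn't mean incomplete labelling. Calculate both versions for full-length and stalled products, since A insertion may cause pausing at neutral pH. Allow for an untemplated extra A (+313 Da) too, and check that none overlaps the template. Desalting matters because sodium and potassium adducts also differ by 16 Da.

Try the cleanup on spare oligo before Thursday. If recovery is poor, use ethanol precipitation with ammonium acetate instead.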